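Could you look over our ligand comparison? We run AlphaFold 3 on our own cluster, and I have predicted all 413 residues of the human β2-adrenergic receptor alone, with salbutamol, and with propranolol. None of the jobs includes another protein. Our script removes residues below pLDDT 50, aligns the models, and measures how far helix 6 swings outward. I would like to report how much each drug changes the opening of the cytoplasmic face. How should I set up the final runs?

Set them up with the receptor's C-terminal tail removed from the input. AlphaFold 3 can put this disordered tail in the vacant G protein cavity, where it may hold the helices apart as a partner would. Your script would hide the tail and still measure helices built around it. If insertion differs among your conditions, it could pass for a drug effect.

1. Reopen the unfiltered models. For each condition, count those with tail residues in the cavity and compare their opening with the rest. The frequency and size of this effect are not well established, so you need your own count.

2. End the sequence a few residues after helix 8, which finishes near Cys341. Confirm the boundary against crystal structures and the fall in pLDDT. Check that helix 8 still folds and that a nearby cut behaves similarly.

3. Use that sequence in all three conditions. There is no cleaved signal peptide to remove, but record whether the N-terminus enters the drug pocket.

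4. Run 20 seeds with five models each per condition, and bring the full-length sets to the same size.

5. Measure the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47 in generic numbering, plus two across the drug pocket. Plot each pair as a two-dimensional histogram, marking experimental active and inactive structures.

6. Compare long and short inputs within each condition. Opening that vanishes implicates the tail. Opening that survives could reflect the drug, N-terminal docking, or training bias.

7. Compare the drugs using only the shortened receptor.

Report any shift as a hypothesis, since model counts are not equilibrium populations, and test it with a conformational sensor. If you later study arrestin binding to the phosphorylated tail, restore that tail and remove arrestin's own autoinhibitory C-terminus.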